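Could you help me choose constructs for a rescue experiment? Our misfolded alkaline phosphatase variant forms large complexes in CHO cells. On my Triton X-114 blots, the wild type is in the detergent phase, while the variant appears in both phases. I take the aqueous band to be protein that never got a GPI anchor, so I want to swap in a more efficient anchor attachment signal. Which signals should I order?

Hold the order until you know that attachment is defective. An aggregated protein can carry an anchor and still remain substantially aqueous, probably because its lipid is covered. A new signal would then address the wrong problem.

Start from unfractionated lysate, since treating only the detergent phase would miss the band in question. Incubate 120 µL with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS, warm to 37°C, and spin.

The guanidine is now near 0.5 M, which can still block the anchor-cleaving enzyme PIPLC. Draw off the aqueous phase and bring the 50 µL detergent phase to 600 µL with the 0.1% buffer. Chill until clear, incubate parallel tubes with and without 8 U PIPLC for 2.5 hours at room temperature, and repartition.

If denaturation moves your aqueous band into detergent and PIPLC removes it from there, reconsider the swap. This test is qualitative, so do not use it to rank signals by efficiency.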